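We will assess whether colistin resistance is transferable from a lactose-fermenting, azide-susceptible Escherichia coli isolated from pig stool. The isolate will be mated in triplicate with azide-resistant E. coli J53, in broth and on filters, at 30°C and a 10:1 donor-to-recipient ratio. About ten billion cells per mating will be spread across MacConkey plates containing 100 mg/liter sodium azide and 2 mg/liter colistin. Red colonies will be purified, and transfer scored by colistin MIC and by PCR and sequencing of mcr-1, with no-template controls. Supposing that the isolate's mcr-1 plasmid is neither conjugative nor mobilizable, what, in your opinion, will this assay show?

The question I'd start with is what distinguishes a transconjugant from your donor on these plates. Both ferment lactose, since J53 is lactose positive, and both would carry mcr-1 and resist colistin. Only azide separates them, and a single mutation, usually in secA, can make E. coli azide resistant.

For that to be negligible, mutants would have to be rarer than about one in ten billion cells. A rough expectation is one in ten million to one in a billion, and your ratio means you could be plating about nine billion donors. That gives roughly ten to a thousand colonies per mating. Their colistin MIC will be raised and their mcr-1 sequence correct, while the no-template controls stay clean. Replicates, broth and filters all share this background, so their agreement won't remove it.

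J53 could also acquire chromosomal colistin resistance, but those colonies would lack mcr-1, so your PCR would exclude them.

I therefore expect red, colistin-resistant, mcr-1-positive colonies that falsely suggest transfer at roughly 10⁻⁹ to 10⁻⁷ per donor. They will be azide-resistant mutants of your pig isolate. Plate the donor alone and the recipient alone at the same cell numbers and under the same conditions, and establish each candidate's strain identity by J53's methionine and proline requirements or by a chromosomal typing marker that distinguishes the parents. With a plasmid that cannot move, the donor-only plates should give similar counts, and none of the mcr-1-positive colonies should type as J53.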